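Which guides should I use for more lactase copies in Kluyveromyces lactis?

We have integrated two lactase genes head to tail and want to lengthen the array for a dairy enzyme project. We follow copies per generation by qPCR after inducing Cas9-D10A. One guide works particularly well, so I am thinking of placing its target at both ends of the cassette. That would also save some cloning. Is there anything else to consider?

Best answer: Reusing your best target seems efficient, but two strong nicks can underperform or abolish expansion. Keep it at one end and put a different, weaker target at the other, initially with a third to half of its solo rate. Measure those rates in the final cassette, since location affects strength. Include a nearly inactive partner too, as it may still boost the strong guide considerably. Choose whichever pair gains the most copies per generation. The evidence comes from a few pairs in Saccharomyces, so check against single-guide controls in your species.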